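Anyone unmixing fluorescent dyes would assume that a network which passes validation is ready for samples. But if training and validation both use sums of pure-dye recordings, it can score beautifully and then overlook a dye in a real mixture. It probably learns tiny spectral differences that don't carry over.

My other reading concerned a mutant potassium channel that keeps working under two treatments that strip away a supporting lipid. It seems to grip the lipid tightly, yet other measurements suggest that it needs more. Sluggish exchange may mislead both tests. In neither story could the confirmation escape the original error.

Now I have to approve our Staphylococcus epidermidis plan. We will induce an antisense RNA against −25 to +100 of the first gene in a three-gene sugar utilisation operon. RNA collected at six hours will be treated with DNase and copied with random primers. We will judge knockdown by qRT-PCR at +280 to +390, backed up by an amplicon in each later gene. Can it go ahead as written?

I count three measurements but only one premise, that damage at the front destroys everything behind it. Repeating a premise doesn't test it. The later genes are my simulated validation set, built on the belief that they are supposed to confirm. And as one quirk may fool both channel assays, one stable piece of RNA would keep all three signals high. I would conclude, with misplaced confidence, that nothing had happened.

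Antisense can indeed wipe out most of the signal at its binding site with little change downstream, perhaps because the message is cut without being cleared. Not every lab finds this, so I need to look in our strain.

I will order a new primary pair, forward at +10 to +30 and reverse at +160 to +200. Its product needs RNA that is unbroken across most of the paired site, and the antisense construct has nowhere for the reverse primer to bind. Pure plasmid should give no meaningful product, and inducer should leave the signal unchanged in empty-vector cells. The original three assays will stay, reported individually, to map the extent of any loss.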